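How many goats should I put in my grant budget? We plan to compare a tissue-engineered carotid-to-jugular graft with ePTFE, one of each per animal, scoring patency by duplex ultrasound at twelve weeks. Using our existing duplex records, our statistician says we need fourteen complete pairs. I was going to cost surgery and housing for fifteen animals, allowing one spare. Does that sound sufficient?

The usual budget takes the required pairs and adds a spare, but that overlooks losses caused by pairing itself. Engineered and ePTFE grafts can each stenose their jugular in roughly four weeks. With both outflows compromised, a goat may develop brain edema and need euthanasia.

Ask your statistician to recalculate for one graft per goat, with material and side randomized and the other jugular preserved. I would budget for that design.

If pairing is unavoidable, enroll n/(1 − p), where n is the number of completers and p is the fraction lost. Provisionally allow one third, giving 14/(2/3) = 21 goats. That allowance is very uncertain and experience varies between labs, so follow a small initial cohort beyond four weeks and revise it.

Include weekly imaging of both veins in your costs, and agree on neurological humane endpoints. Bilateral narrowing needs prompt veterinary attention for the brain's sake, even while both grafts flow well.

Finally, extra animals will not remove survivor bias. Report patency with every implant included, because dropping goats lost to stenosis flatters the result.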